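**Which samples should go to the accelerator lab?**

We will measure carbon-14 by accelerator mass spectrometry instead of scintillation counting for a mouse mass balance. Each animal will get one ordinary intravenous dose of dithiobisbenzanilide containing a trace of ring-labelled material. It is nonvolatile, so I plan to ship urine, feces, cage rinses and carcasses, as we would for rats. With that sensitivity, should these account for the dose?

**Best answer:** Expect a shortfall, because no detector can measure carbon that has left in the breath. Mice exhale a few percent of this compound's dose as CO₂, whereas rats exhale almost none. That is known in B6C3F1/N mice, and you should provide for it in other strains too.

Use individual glass chambers, passing the exhaust through two isopropanol traps and then two 1 N NaOH traps on wet ice. Ship the trap samples with predose blanks, have the lab determine total excess carbon-14 in each, and add that to your balance.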